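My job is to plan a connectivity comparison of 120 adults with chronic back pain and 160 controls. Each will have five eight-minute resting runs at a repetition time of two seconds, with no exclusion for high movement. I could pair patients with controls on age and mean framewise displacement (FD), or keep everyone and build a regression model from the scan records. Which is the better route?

Pairing is appealing, but it declares two people equivalent because one statistic agrees. When a disturbance varies in shape and timing as well as amount, perfectly matched pairs can still differ systematically.

A patient might hold still and then shift sharply to ease discomfort, while the matched control jiggles throughout. I could end up calling their different artifacts a signature of pain. I don't know that this happens, or which way it would move connectivity.

I'll choose regression, provided I give it more than mean FD. Spikiness, frequency content and autocorrelation differ reproducibly between people, and need their own covariates. I'll describe each trace's distribution, estimate its Hurst index, and calculate its wavelet variance balance, choosing levels for our repetition time. After averaging across runs and standardizing, I'll extract principal components and compare the groups on those and the original features.

Five components will be my starting point. I'll add more while the features still predict residual connectivity in permutation-tested partial least squares. Since this may also remove real pain-related variance, I'll show the mean-only result alongside.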